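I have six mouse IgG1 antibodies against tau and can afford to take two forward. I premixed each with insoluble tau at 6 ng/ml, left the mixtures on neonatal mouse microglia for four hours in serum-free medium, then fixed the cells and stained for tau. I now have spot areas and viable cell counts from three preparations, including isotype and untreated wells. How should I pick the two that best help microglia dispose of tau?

The usual approach is to pick the brightest wells, but that can select your worst clearers, because staining shows uptake minus degradation. Here, an antibody that engages Fcγ receptors can roughly halve staining. Without engagement, complexes apparently still enter but are poorly cleared, and staining can double.

Within each preparation, divide each candidate's above-background spot area per viable cell by the isotype value to get R, and favour the largest 1 − R. Before committing, retest your leaders with anti-CD16/CD32 blockade. Tau should rebound if the lowering depends on those receptors.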